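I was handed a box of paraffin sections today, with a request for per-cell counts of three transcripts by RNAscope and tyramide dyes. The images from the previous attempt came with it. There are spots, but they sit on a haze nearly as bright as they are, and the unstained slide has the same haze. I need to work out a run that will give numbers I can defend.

I will put an alkaline peroxide photobleach directly after AMP3, before any HRP reagent touches the slides. By then the probes are bound and their amplifier trees are built, and those hold up well enough to count. Getting it over with during pretreatment would be tidier, but that harms staining, probably by breaking down the RNA, and I would report too few transcripts. Leaving it until last would endanger the fluorophores.

I need a clear dish, a white lightbox and freshly mixed PBS with 4.5% hydrogen peroxide and 24 mM sodium hydroxide. The slides get a quick PBS rinse, then lie flat in the mixture over the light for 30 minutes. Carryover could inhibit HRP, so I will rinse generously with sterile deionized water and then wash buffer.

I cannot assume this is lossless, since the evidence is slight. First I will compare PPIB and dapB on treated and untreated serial sections at fixed exposures. The haze should fade, with PPIB unchanged and dapB blank. If PPIB slips, I will cut the time.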